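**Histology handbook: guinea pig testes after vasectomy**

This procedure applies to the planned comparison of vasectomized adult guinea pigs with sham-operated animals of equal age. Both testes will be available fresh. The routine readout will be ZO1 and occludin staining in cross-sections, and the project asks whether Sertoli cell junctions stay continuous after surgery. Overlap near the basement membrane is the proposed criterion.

1. In a few animals per group, section one testis and whole-mount tubules from the other. Adult claudin-11 knockout mice retain basal overlap in sections despite fragmented ZO1 in whole mounts. If guinea pigs behave similarly, the proposed criterion would miss damage.
2. Tease the decapsulated tissue apart and loosen it with 1 mg/ml collagenase for 5 minutes at room temperature. Wash, then fix for 5 hours at 4°C in phosphate-buffered saline with 1% paraformaldehyde and 2 mM CaCl₂.
3. Permeabilize, block and stain for ZO1. Project confocal stacks of the near wall to reveal cell outlines, and score them blind.
4. Troubleshoot if controls look broken, because that implicates the preparation. Report continuity only if both views look normal. Sealing requires a tracer test.

A trainee asks, "Do we know why the two views disagree in those mice?"

Not for certain. Sections probably hide gaps by cutting the mesh edge-on, but preparation might instead break weakened junctions. If only your vasectomy whole mounts look broken, drop the overlap criterion and try sections grazing undigested tubules, looking for breaks that shams lack.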